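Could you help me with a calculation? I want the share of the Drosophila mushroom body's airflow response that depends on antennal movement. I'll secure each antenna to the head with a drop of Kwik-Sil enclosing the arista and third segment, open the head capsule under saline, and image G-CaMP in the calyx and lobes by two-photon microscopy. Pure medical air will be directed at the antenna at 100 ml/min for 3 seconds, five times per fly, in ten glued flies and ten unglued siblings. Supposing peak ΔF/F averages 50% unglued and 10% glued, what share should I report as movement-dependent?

The calculation gives (50 − 10)/50 = 80%, but report that as the share abolished by encasing the antennae. It may overstate the movement-dependent share.

The third segment carries the olfactory sensilla, so your glue seals them off as well as stopping movement. With odourless air, the olfactory loss alone might be small. However, the same drop covers the humidity sensors in the sacculus and the temperature sensors in the arista, and medical air is dry unless you humidify it. These inputs also reach the mushroom body.

To isolate movement, add flies glued only at the joint between the second and third segments, confirm that they still respond to an odour, and repeat the calculation with them.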